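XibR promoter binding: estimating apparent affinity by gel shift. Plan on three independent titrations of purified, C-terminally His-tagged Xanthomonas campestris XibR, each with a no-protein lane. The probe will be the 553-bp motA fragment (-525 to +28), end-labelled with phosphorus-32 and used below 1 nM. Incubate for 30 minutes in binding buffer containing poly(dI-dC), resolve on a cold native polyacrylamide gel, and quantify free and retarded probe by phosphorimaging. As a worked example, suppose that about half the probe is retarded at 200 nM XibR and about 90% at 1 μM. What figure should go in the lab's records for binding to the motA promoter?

Let's start with what the midpoint means. With probe below 1 nM and protein at 200 nM, the probe consumes almost none of the XibR, so half-retardation gives us an apparent dissociation constant. A single-site curve with that midpoint predicts 1000/(1000 + 200), or 83%, bound at 1 µM. That is close enough to 90% that we shouldn't infer cooperativity.

Could the long probe mislead us? A 553-bp fragment can contain several sites and bind protein nonspecifically. The poly(dI-dC) suppresses nonspecific binding, though it may also sequester some XibR, and inactive protein or dissociation in the gel could likewise raise the midpoint. These effects would matter if we claimed an intrinsic constant for one site, but they don't invalidate an apparent value for the whole fragment. A claim of sequence specificity would need a separate competition test.

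We should record an apparent Kd of about 200 nM (0.2 µM) for His-tagged XibR binding the −525 to +28 motA fragment. We'll replace that with the mean and spread of the three fitted titrations, noting the buffer, temperature, poly(dI-dC) concentration and whether protein is expressed as monomer.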